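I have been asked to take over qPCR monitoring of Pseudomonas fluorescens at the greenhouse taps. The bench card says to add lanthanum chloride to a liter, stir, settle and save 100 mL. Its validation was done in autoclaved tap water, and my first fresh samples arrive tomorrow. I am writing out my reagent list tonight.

I should put 1.68 g of sodium bicarbonate into every liter, making 20 mM, ahead of the 0.2 mM lanthanum. Otherwise I risk saving liquid no richer than the tap water, because capture after autoclaving can vanish in fresh samples. Tuning the pH between 7 and 9 would be wasted effort. How much bicarbonate helps depends on the organism, so I will spike mine into unheated greenhouse water and assay both layers. I want over 60% of the total in the saved portion, where chance alone puts 10%.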